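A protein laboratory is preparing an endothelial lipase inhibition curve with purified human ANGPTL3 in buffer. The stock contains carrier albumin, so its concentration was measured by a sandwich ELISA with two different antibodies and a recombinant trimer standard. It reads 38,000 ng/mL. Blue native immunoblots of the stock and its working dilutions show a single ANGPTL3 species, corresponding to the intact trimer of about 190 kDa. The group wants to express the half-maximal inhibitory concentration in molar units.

The usual approach treats the ELISA reading as the inhibitor concentration, and its flaw is that two different antibodies count monomers as well as trimers. Whether this matters follows from the makeup of the sample.

Let T be the mass concentration of trimer and M that of monomer. With similar responses per unit mass, the reading is R = T + M. Inhibition of endothelial lipase requires trimers, so the relevant share is T/(T + M). In human serum, M appears to exceed T, and one would need the same monoclonal for capture and detection to isolate T.

Here the native blots show only trimer, including at working dilutions. M is negligible, so R equals T and the ordinary calculation holds.

A 190 kDa particle at 1 nM weighs 190 ng/mL, making the stock 38,000/190 = 200 nM trimer. Calculate each well's concentration from its dilution, normalise lipase activity to a control containing buffer and albumin, and fit a four-parameter logistic curve against log concentration. Report the midpoint in nM of trimer.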